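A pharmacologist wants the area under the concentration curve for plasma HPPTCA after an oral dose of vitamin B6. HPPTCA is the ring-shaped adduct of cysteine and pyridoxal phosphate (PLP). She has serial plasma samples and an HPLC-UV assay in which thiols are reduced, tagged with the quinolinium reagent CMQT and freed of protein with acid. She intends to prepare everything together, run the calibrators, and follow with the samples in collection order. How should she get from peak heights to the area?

Start from what the detector sees, which is the tagged product. Free thiols acquire their tag within minutes at pH 7.4. HPPTCA reacts with the remaining CMQT only slowly, after acidification, probably because acid must first open its ring.

Let f(t) be the fraction of the final signal reached at time t after adding acid. For concentration C and response factor k, the peak height is

H = k × C × f(t).

A calibrator follows the same rule, so

reported C = true C × f(sample age) / f(calibrator age).

Half-developed calibrators would therefore double the results for fully developed samples. Her running order would also add a false upward trend, while cysteine would look steady throughout.

The error disappears when both fractions equal one. At room temperature, that takes about five hours and remains true for at least 48 hours. The procedure follows.

1. Prepare 1–100 µM calibrators in pooled plasma, using stock kept dark at 4 °C for four hours at most.
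2. Reduce 50 µL of each sample or calibrator for 15 minutes with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine.
3. Tag for five minutes with 10 µL of 0.1 M CMQT.
4. **Acidify with 10 µL of 3 M perchloric acid, then wait five hours at room temperature**, without cooling, neutralizing or removing CMQT.
5. Centrifuge for ten minutes at 12,000 × g and 4 °C.
6. Elute from C18 with 11–40% acetonitrile over eight minutes in 0.1 M trichloroacetic acid, pH 1.7. Measure HPPTCA's height at 355 nm, ahead of the aminothiols.
7. Subtract the pool's endogenous signal from the calibrators and convert sample heights to concentrations. Sum (C₁ + C₂) × Δt / 2 over successive blood draws separated by Δt.

Only one laboratory's work supports these timings, so first map f by injecting one preparation hourly and the following day. Remap it if temperature, acidity or reagent excess changes.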